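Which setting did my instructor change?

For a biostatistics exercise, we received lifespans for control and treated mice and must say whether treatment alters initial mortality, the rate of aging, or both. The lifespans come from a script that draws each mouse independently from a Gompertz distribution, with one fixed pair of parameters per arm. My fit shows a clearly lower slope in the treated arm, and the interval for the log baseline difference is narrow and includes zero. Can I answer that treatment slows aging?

Yes, that is the right reading of your fit.

With live animals, I would ask for an independent cohort before accepting it. Real mice differ in frailty, and husbandry can move deaths earlier or later. Because fitted slope and baseline compensate for each other, such shifts can redistribute a survival benefit between them, and one cohort's intervals do not include that variation.

Your mice, however, are independent draws from fixed Gompertz distributions. The model is correct by construction, and rerunning the script would change nothing except the random draws. Your two estimates are still correlated, but the ordinary standard errors already account for that.

Go ahead with the model in which both parameters of h(t) = a·exp(bt) depend on arm. Report Δb and Δlog(a) with their 95% intervals, and convert each arm's slope to a mortality doubling time with ln(2)/b. Then state that the simulated treatment slows demographic aging, and that any change in initial mortality is likely to be small, as your narrow interval indicates.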